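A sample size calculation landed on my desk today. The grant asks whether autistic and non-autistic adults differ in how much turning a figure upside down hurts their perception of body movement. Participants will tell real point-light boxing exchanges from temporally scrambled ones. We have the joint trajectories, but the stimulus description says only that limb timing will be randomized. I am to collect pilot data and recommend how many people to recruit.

That vague description matters more than my power formula. If limbs move as units, I expect similar thresholds in both orientations, perhaps because intact limbs keep the foil looking human. Recruiting more people cannot rescue a task that leaves no cost to compare. Desynchronizing each limb's own joints should make typical inverted thresholds roughly double the upright ones.

So I will fix the stimulus first. All figures will be headless, with three random limbs and half their dots visible, reassigned asynchronously every 120 milliseconds. Foils will come from separately chosen 1.5 second excerpts. At strength k, I will sample three shifts between −0.75k and +0.75k seconds, then deal that one set to the three joints of each limb, reshuffling each time.

Each pilot volunteer will complete upright and inverted staircases, and their score will be the inverted 75 percent threshold over the upright one. Dealing one shift to each limb provides a matched check that should score around one.

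Only then will I calculate recruitment from the scores' spread and the smallest group difference worth detecting.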